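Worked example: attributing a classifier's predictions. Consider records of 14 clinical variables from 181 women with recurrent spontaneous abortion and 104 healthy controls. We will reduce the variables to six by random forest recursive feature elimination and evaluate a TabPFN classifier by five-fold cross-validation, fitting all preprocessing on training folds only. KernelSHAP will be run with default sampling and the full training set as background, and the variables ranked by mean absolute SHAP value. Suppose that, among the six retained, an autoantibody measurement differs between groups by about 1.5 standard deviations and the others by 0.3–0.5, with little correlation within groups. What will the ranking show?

I'll begin with what KernelSHAP needs from the data. It treats the model as a black box and replaces omitted variables with background values, which works best for a modest number of roughly independent features. Strong correlations would create unrealistic records and blur the credit. Here the within-group correlations are small, and group membership induces only mild ones overall. Six variables also give just 64 subsets, so default sampling covers them all. The method suits this material.

My main concern is whether 285 women are enough for a stable ranking. With groups of 181 and 104, the standard error of a standardized difference is roughly 0.12, or about 0.14 in a training fold. The autoantibody leads its nearest rival by about one standard deviation, which is around five standard errors of that gap. An unlucky split is very unlikely to overturn it, or to make feature elimination discard it. The other five span only 0.2, so sampling can easily reorder them and change which weak variables are retained.

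I also wonder about skew, since autoantibody values often have a long tail. A difference driven by a few extreme women could give a modest mean absolute attribution. But a separation of 1.5 standard deviations is hard to produce with a handful of outliers, because they inflate the standard deviation too. It implies a shift in a substantial share of cases. Under a rough normal approximation, this variable alone gives an AUC near 0.86, against 0.58–0.64 for each of the others, so TabPFN should rely on it heavily.

I expect the autoantibody to rank clearly first in essentially every fold, with a mean absolute SHAP value roughly three or more times that of the others. The remaining five will trail in an order that shouldn't be interpreted closely. That top position faithfully reflects what the classifier uses, though it does not establish that the antibody causes pregnancy loss.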